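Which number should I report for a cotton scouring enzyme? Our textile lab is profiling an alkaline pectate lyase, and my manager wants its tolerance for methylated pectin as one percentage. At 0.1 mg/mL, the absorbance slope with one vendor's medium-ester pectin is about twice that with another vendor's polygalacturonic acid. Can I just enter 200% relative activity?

Best answer: That figure describes only those two bottles at that dilution. Vendors' pectins differ in chain length, which may predict rates more strongly than ester content. Get size-exclusion profiles, confirm methylation, and replace products until their sizes match.

Next, run the matched pair at 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). Ester groups commonly affect Km considerably more than Vmax, so your twofold advantage could shrink to nothing, or become a disadvantage, near saturation. Give your manager Km and Vmax/Km for both, and attach a concentration to any percentage.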